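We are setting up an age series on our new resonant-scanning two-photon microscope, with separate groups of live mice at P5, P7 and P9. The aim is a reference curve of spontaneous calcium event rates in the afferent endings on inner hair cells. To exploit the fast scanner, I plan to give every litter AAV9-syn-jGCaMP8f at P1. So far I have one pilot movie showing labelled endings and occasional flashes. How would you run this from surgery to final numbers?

Change the labelling first, because it matters more than scanner speed. Neonatal virus can leave you with about tenfold fewer detected events, probably because faint endings yield too few photons. Your age groups would also have four, six and eight days of expression, so increasing brightness could masquerade as development.

1. Breed Snap25-GCaMP6s mice, or cross NeuroD1-Cre with a Cre-dependent GCaMP6f line. Use the same line at every age.
2. Remove the apical bone while leaving the membranes around the cochlear duct intact. A tear makes supporting-cell calcium waves larger and longer, altering hair cell synchrony.
3. Acquire five minutes or more per field. Include both the pillar side and the less active modiolar side.
4. Replace frames blurred by breathing so that timing is preserved. Correct sideways drift, and interpolate the traces over the gaps.
5. Apply a top-hat filter and Voronoi-Otsu labelling to the mean image. Give each ending to its nearest hair cell, using trace correlation for doubtful cases.
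6. Compute ΔF/F0 = (F − F0)/F0, with F0 as baseline fluorescence. Keep peaks that exceed two standard deviations of the trace and last over 200 ms at half maximum.
7. Divide counts by recording time. For each hair cell, pool its endings and merge peaks falling within one second.
8. Report the active fraction of visible endings together with recording length.
9. Check sensitivity at each age. Expect roughly four endings per hair cell in a plane and one to two pooled events a minute, with wide scatter. If you get several times fewer events, plot rate against brightness and noise before invoking biology.

The evidence against the viral route is limited, and expression has not been separated from sensor or strain effects. You can test any vector alongside your transgenics. Even their curve will describe detected transients, which may omit weak events and are not single spikes.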